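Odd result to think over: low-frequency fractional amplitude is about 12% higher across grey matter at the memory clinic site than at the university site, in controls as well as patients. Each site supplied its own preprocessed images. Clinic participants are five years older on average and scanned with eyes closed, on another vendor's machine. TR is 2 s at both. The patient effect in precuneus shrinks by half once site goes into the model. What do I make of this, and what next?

A shift across all grey matter, including in controls, is most likely technical, and I'd suspect the two pipelines first. Fractional amplitude divides low-frequency amplitude by that of the whole spectrum, so differences in filtering, nuisance regression or smoothing can move it everywhere.

1. Get both sites' scripts and plot average grey matter spectra in controls. Do this even if the stated settings match, since a listed step may never have run. A sharp upper cutoff reveals filtering, and a dip at the lowest frequencies suggests different detrending. The measure needs data that haven't been band-pass filtered.
2. Run about ten raw control scans per site through one pipeline. If the gap closes, reprocess everyone.
3. If it persists, scanner noise is the next candidate, so compare temporal SNR and the high-frequency floor. Eye closure and drowsiness could contribute, especially in visual and sensorimotor cortex, but can't be separated from scanner here. Five years of age is unlikely to explain 12%.

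The precuneus shrinkage suggests that patients are unevenly split between sites, so the unadjusted effect was partly site. Divide each map by its grey matter mean, model site, age, sex and motion, and estimate the patient effect within each site. Agreement between sites would be reassuring.

If raw scans are unavailable, combine those two estimates by meta-analysis. Report the adjusted effect with its confidence interval either way.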